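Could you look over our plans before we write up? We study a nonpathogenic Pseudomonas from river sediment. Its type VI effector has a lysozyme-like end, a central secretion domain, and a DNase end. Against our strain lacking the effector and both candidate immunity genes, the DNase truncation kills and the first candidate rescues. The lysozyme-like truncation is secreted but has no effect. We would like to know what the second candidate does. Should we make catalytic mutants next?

Add another prey species first. Kin may resist a functional domain even without immunity, hiding its partner, and catalytic mutants cannot expose that. Few examples are known, so check directly.

1. Express each domain in laboratory E. coli, directing the lysozyme-like one to the periplasm. Use the secretion domain as a control. Toxicity shows susceptibility only.

2. Identify your other effectors by comparing wild-type and secretion-deficient secretomes. Their killing would mask yours, so delete them and this effector, keeping immunity and structural genes. Confirm Hcp secretion and no killing beyond a secretion-deficient control.

3. Add back empty vector, full effector, or either truncation. Verify secretion and restored killing by the full effector.

4. Challenge both species carrying neither, either, or both candidates, starting at four attackers per prey for four hours on agar. Compare log counts within species.

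If only the second candidate protects E. coli from the lysozyme-like truncation, you have its partner. If that truncation kills neither species, try other prey or conditions before calling it inactive.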